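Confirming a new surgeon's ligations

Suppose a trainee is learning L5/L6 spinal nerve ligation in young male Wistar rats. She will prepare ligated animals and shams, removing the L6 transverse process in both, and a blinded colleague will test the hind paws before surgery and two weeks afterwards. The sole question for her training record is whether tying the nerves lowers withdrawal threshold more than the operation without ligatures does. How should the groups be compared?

Compare their thresholds in the usual way. Extra testing matters when shams are to be called recovered, because some such rats overrespond to above-threshold forces at two weeks despite normal thresholds. Laboratories differ on this, so that claim needs a local check against naive rats.

Here, however, the question concerns only the ligature's effect on threshold, and shams are exactly the right control. Calculate each rat's change from baseline and estimate the ligated-minus-sham difference with its confidence interval. If thresholds fall clearly further after ligation, sign off the trainee's technique.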